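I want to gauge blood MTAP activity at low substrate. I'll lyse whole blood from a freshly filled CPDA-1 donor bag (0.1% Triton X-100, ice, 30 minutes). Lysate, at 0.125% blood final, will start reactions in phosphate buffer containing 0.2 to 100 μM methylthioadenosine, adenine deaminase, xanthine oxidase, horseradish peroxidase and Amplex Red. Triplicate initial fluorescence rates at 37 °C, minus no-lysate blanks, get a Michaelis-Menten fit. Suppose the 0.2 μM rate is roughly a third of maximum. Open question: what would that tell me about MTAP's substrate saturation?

This assay detects adenine. The deaminase converts it to hypoxanthine, xanthine oxidase generates peroxide, and peroxidase turns that into resorufin fluorescence. Adenine from any source counts as MTAP product, and CPDA-1 is citrate, phosphate, dextrose and adenine.

The anticoagulant contains about 2 mM adenine, giving roughly 250 µM in a filled bag. In fresh blood, the cells will have consumed little of it. At 0.125% blood, the reaction therefore receives roughly 0.3 µM adenine, more than complete conversion of 0.2 µM methylthioadenosine could produce. The no-lysate blanks contain none of this adenine, so subtraction does not remove it.

Because lysate starts the reaction, the coupling enzymes process this adenine just as the initial rates are being measured. It adds a similar transient signal at every substrate concentration, proportionally greatest at the lowest. That lifts the bottom of the curve and pulls the fitted Km down. Taken at face value, a third of maximum at 0.2 µM implies a Km of about 0.4 µM, but much or even most of that rate could come from the preservative. Its exact share depends on the coupling speed and the reading window.

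The observation therefore does not show that MTAP is one-third saturated at 0.2 µM. True saturation is probably lower and the Km higher, by an amount this fit cannot reveal.

To measure it, use blood collected in heparin, or desalt the lysate. Alternatively, preincubate lysate with the coupling mix until the adenine signal levels off, then start with methylthioadenosine. Include a lysate blank without substrate, and fit only the earliest part of the low-substrate traces, before much of the 0.2 µM has been consumed.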